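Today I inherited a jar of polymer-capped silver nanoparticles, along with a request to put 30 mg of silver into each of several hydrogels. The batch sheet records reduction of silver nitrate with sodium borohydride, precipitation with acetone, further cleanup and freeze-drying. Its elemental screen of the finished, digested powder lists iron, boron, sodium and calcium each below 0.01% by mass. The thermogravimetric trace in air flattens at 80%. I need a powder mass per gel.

Before I use that plateau, I should ask what besides silver could be left in the pan. Borohydride followed by acetone would normally make me cautious. The reductant turns into sodium borate, acetone can bring that down with the particles wash after wash, and heating only dries it out. When that happens, the residue overstates the metal and every gel gets too little.

Here, though, boron and sodium are both below 0.01%. Those figures come from a digest of the finished material, so they cover the whole powder, including any amorphous salt. Whatever borate formed during the reaction is no longer there in an amount that could affect my weighing. I have no reason to apply a correction or book diffraction time.

I will take the silver fraction as 0.80 in the ordinary way. Each gel needs 30 mg / 0.80, which is 37.5 mg of powder. I will keep the jar in the desiccator between weighings and attach the batch sheet to my calculation.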